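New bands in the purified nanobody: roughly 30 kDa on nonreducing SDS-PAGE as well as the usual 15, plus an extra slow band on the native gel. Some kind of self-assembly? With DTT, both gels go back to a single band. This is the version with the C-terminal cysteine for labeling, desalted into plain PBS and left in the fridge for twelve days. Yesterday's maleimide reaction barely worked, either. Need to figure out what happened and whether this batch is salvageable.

This is almost certainly a disulfide dimer formed through the C-terminal cysteine, and the batch should be salvageable. Twelve days in PBS without reductant or EDTA is plenty for air oxidation. That explains the doubled mass, the reversal with DTT and the poor labeling, since maleimide needs a free thiol.

I'll try the rescue on a small aliquot first:

1. Reduce with 1–2 mM neutralized TCEP for 20–30 minutes on ice. Mild conditions should open the exposed linkage while sparing the buried internal disulfide. If dimer persists, I'll repeat at room temperature.
2. Desalt into degassed PBS with 1 mM EDTA at pH 6.8–7.2. TCEP also interferes with maleimides, so it needs to come out.
3. Immediately add a three- to fivefold molar excess of maleimide, freshly dissolved in dry DMSO, to about 50 µM protein. Keep DMSO below 5% and leave it for one to two hours on ice in the dark.
4. Quench with a few millimolar cysteine, then remove free label by desalting or size exclusion.
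5. Run untreated, reduced and labeled samples on a nonreducing gel, capping with 20 mM NEM before adding SDS to prevent disulfide scrambling. I want monomer with close to one label per molecule by absorbance or intact mass, and retained antigen binding.

If the dimer disappears but labeling stays poor, Ellman's assay straight after desalting will tell me why. About one thiol per protein points to hydrolyzed maleimide or TCEP carryover, so I'd use a new vial and desalt twice. Much less means the cysteine is still blocked. The remaining monomer may be capped with glutathione or cysteine from expression, which longer reduction should reverse. If intact mass shows irreversible oxidation or a clipped tail, I'll make a fresh prep.

From now on, I'll freeze aliquots at −80°C with EDTA, and reduce and desalt each one just before labeling.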